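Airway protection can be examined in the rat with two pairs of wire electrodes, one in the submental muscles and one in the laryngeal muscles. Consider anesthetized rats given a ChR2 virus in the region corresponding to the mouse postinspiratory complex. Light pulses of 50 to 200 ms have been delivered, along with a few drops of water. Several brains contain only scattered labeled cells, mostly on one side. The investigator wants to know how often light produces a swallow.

Most people would first count every trial in which both channels fire. However, sparse, uneven expression can recruit both muscle groups without coordinating them, which inflates that count. Subtract the submental peak time from the laryngeal peak time, and regress burst duration on pulse duration for each rat and pattern. Swallows have a positive lag, outlast brief pulses, and keep a steady duration. Give a separate category to paired bursts that peak laryngeal first, stay within the pulse, and lengthen with it. This expectation rests on limited mouse evidence, so confirm normal timing from each rat's water swallows.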